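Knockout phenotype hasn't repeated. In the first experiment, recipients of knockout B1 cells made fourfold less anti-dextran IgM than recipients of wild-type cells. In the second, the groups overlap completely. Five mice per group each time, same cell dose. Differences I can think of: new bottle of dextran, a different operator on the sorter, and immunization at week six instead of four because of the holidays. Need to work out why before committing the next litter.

My best guess among the three changes is timing, since two extra weeks could let slower knockout cells catch up. With five mice per group, though, the first result could also be chance or an overestimate.

First I'll rerun both experiments' sera, including any prebleeds, as dilution series on one plate with the same coating antigen. The pattern should narrow it down:

- If the knockouts rose to wild-type levels, catch-up fits. I'll compare preimmune total IgM and any donor cell counts for signs of slower engraftment.
- If the wild types fell, I suspect the dextran or a poor graft. I'll check source, molecular weight and linkage, since α-1,3 and α-1,6 dextrans elicit different responses, and compare both bottles in ordinary wild-type mice.
- If the sort files differ, especially in the B1a to B1b ratio or purity, I'll fix one gating template and operator. B1b cells contribute strongly to the α-1,3 response.
- If the original gap vanishes or rests on one or two mice, I'll treat it as unconfirmed.

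Even with matching sorts, grafts in lymphocyte-deficient hosts can drift toward B1b over weeks, which could mask a difference. That may not hold here, so I'll check by counting peritoneal B1a and B1b cells in each recipient, from endpoint files or the next experiment, and plotting anti-dextran IgM against each count and total B1 number.

I'll also regenotype the donors. If each group came from one donor pool, each experiment was really one biological comparison.

Unless those checks explain it, the next litter goes to week four versus week six immunization, with one dextran lot, independent littermate donors and ideally eight recipients per group. If cells are short, I'll repeat week four alone.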